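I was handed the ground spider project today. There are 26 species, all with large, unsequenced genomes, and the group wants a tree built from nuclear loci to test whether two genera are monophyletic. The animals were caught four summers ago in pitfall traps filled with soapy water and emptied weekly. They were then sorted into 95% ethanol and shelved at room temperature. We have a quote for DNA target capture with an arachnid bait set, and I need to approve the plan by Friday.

Before signing, I should ask whether capture would leave thousands of genes unused. That can happen when spiders go straight into 95% ethanol and someone writes off their RNA because of the years on the shelf. Dehydration probably slows its breakdown, so with such material I would first try whole-body TRIzol extraction and amplified cDNA sequencing.

These animals, however, drowned in water and lay there for up to a week in summer. Their tissues stayed wet while their own nucleases and microbes worked on them. Any protection from ethanol came afterward, and it cannot restore RNA that has already decayed. I have no good reason to grind up whole specimens for transcriptomes.

The DNA will have suffered too, but it is more stable, and capture tolerates short fragments. Being limited to baited loci is acceptable for a question about two genera. I will extract DNA from the legs of the most intact animals, check yield and fragment size, and retain the bodies as vouchers. I am approving the capture quote.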